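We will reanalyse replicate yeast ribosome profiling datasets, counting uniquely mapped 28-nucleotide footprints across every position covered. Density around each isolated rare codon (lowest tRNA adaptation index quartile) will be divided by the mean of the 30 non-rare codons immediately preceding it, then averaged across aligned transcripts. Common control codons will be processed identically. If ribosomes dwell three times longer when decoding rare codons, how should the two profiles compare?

Let's draw one footprint first. It spans a little over nine codons, with the decoded codon about five codons from its 5' end. Because we count every position covered, the density at any codon sums ribosomes in roughly nine different positions. If each normally contributes one unit and one now contributes three, we go from about nine units to eleven. A threefold dwell therefore becomes a rise of roughly 20%, spread across a footprint's width.

Now we might worry that the paused ribosome also covers part of our baseline and cancels its own signal. It does overlap about five of the 30 preceding codons. But five codons raised by 20% lift the mean by only 3 to 4%, taking our peak from about 1.21 to about 1.17. To erase the signal, the excess would have to cover essentially the whole baseline. Even a queued ribosome behind the first would fall short of that, and queues should be uncommon with such a modest pause at typical ribosome spacing.

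We should also consider sparse transcripts, where noisy denominators can push averaged ratios above 1. Our common codons go through the same arithmetic, so at similar coverage they share that offset. We should match coverage and read the difference between the curves.

So, provided the libraries preserve the dwell times we have assumed, we expect the rare-codon profile to show a broad, modest hump roughly 15 to 20% above the control, running from about five codons upstream to three or four downstream. The common-codon profile should have no corresponding hump and should stay near 1, apart from any shared offset. Baseline overlap trims the difference slightly but leaves it visible. To see something closer to the full threefold peak, we would assign each read only to its A-site codon.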